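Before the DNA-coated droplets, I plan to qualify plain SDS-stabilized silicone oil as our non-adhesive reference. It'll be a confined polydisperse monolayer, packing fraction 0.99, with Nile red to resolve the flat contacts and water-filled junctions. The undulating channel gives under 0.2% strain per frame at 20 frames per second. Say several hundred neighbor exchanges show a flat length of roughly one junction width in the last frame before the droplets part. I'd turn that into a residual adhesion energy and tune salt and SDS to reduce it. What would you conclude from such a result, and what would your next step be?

At a packing fraction of 0.99, droplets have flat contacts because they are squeezed together, whether or not they attract. Reading the last flat as adhesion assumes that a non-adhesive contact would shrink smoothly to zero and that the camera would catch it nearly there.

A strain below 0.2% per frame seems to support that, since it should shorten a contact by only a small fraction of a junction width. But that figure describes the imposed deformation, and local motion is far from uniform in time. A packing loads slowly, loses stability and then rearranges using stored interfacial energy. The final collapse proceeds at a rate set by tension, viscosity and wall drag, and may fit inside the 50 milliseconds between frames. A nearby exchange can also trigger it abruptly. The last recorded flat could then mark the onset of instability, and junction width is a natural scale for that even with no attraction.

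Nile red makes it less likely that you are mistaking a water junction for a contact, but it cannot recover motion between frames. Several hundred events would tighten the average while preserving the bias. Real adhesion remains possible, since SDS micelles can cause depletion attraction and salt screens repulsion. However, both additives also alter interfacial tension and rearrangement speed, so a shorter flat after tuning would not establish that adhesion had fallen.

I would conclude that the result is compatible with non-adhesive droplets, and would not convert it into an energy. My next step would be to dilute the same emulsion with its own continuous phase, in the same chamber, and watch touching pairs with the flow stopped. Attraction strong enough to sustain such a large flat should remain visible without crowding. If pairs round up and separate freely, accept the reference at that resolution and leave the formulation alone. If they retain a flat and a finite contact angle, estimate adhesion from that angle and the interfacial tension, and only then tune salt and SDS.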